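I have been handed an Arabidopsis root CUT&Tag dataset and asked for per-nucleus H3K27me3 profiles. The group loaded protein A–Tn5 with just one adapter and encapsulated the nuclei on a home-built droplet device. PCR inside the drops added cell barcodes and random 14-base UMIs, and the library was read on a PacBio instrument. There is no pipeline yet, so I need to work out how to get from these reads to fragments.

My instinct is to regard the two UMIs as separate random draws, but the adapter design argues otherwise. Every strand has complementary ends, so an untagged 3′ end can probably bend round and copy the 5′ tag. Nothing about that requires animal cells, ATAC or a particular sequencer. I should expect matching UMIs on most dual-barcode reads, and filtering them out would waste good fragments.

The rough guide of 80% comes from a single mammalian setup, and the hairpin is an inference. Our primer concentration, fragment lengths and cycling could shift the split, so I will measure it.

I will reverse-complement one tag, reconcile barcodes, set aside conflicts, and plot UMI edit distances. Shuffling UMIs within nuclei will show where to cut between the peaks while admitting few chance pairs. Below that cutoff, the copies can correct each other. Unmatched and single-barcode reads stay too, and I will deduplicate everything by nucleus and insertion coordinates.

Matched reads should show varied UMIs and a single insert. If I find hardly any, I will inspect my tag extraction first.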